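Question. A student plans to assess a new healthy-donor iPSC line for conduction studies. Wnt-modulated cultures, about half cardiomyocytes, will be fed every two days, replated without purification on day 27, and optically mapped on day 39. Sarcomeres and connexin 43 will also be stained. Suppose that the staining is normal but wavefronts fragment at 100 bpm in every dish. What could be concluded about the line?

Model answer. The plan holds living material for a long period before asking it to adapt to new conditions. States acquired during such a period can persist, so the test may report on the wait as much as on the material. Yeast held longer in slow continuous culture can show poorer viability after a shift to near-zero growth, despite having seemed to be at steady state. That effect is unexplained, and need not share a mechanism with this one.

Here the holding period is 27 days in the original wells, and the challenge is rebuilding a sheet. On limited evidence, unpurified cardiomyocytes lose much of that ability near day 20. Neither twelve days of recovery nor normal staining excludes the problem. Little could be concluded, and a sound line might be discarded.

Age at dissociation is a variable distinct from age at mapping. The student should replate on days 12-18, once beating is coordinated, and complete all ageing on that substrate, waiting at least ten days. Since the line is new, sister cultures should be replated on days 14, 18 and 24 and all mapped on day 39 at 60 and 100 bpm. If timing is responsible, the early groups should show 1:1 capture and unbroken wavefronts.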